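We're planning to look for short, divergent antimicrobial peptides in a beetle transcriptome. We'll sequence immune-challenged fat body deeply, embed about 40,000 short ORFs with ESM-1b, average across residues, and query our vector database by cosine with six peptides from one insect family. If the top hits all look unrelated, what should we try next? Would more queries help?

**Best answer:** Low expression is the obvious worry, but deep sequencing of challenged fat body makes it less likely.

Look instead at the single similarity rule through which every query must pass. If that rule neglects a useful distinction, a large background can swamp the true matches whichever query you use.

Your rule neglects vector length. That is a suggested, unproven reason why cosine can miss bacterial microcins across a whole query set. It might likewise hide your peptides and make the beetle seem to lack them. I can only suspect this for insects, and other groups get mixed results.

Before adding queries, rerun with Manhattan or Euclidean distance on the original, unnormalized embeddings. Regenerate them if the database stored only unit vectors. To check, add known family members to the full 40,000 and see which metric retrieves them from one another within the top five, ignoring self-matches. Use that metric before reading anything into an empty list.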